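An immunoblot for a tagged receptor is supposed to tell you how much receptor the cells contain. Yet an antibody to the HA tag can pick out the immature protein and overlook the mature form, which is most of it. Nobody knows why. An antibody to a second tag shows both.

Now take a stain for metals in the brain. It is extremely sensitive, but sections that fail to stain often contain metal by mass spectrometry, probably in chemical forms that the stain cannot develop. In each case, we think we have asked about a whole family, and have really asked about a few members.

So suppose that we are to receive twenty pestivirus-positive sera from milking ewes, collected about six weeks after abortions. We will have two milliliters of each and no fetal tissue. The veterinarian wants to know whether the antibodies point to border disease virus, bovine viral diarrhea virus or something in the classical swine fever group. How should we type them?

Each of those names covers a family of variants, and a single probe may register only some. If we compare neutralization using one strain per species, each strain becomes our lone antibody or stain. Choose genotype 1 for swine fever, and we can miss its ovine relative. Those sheep sera generally neutralize border disease virus better than genotype 1, though they neutralize genotype 2 far better than either. The evidence is slim, and differing epitopes are only a possible explanation, but we would probably report border disease.

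Build the first panel accordingly. Put genotype 2 strains Diepholz and Catalonia01 beside genotype 1 Alfort/187. Add both bovine viruses, two border disease strains including a local one, and the ovine virus if you can get it. Titrate to endpoint and compare each species' best titer. If genotype 2 leads the border disease and bovine viruses fourfold, suspect the ovine relative and have the veterinary authority exclude swine fever itself.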